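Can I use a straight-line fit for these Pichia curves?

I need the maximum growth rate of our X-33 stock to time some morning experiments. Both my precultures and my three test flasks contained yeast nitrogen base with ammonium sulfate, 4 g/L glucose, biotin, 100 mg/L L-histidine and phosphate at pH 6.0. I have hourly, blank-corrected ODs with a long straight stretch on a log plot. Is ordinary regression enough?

Yes, it is. X-33 gives misleadingly low rates when it must rely on its defective His4 (C557G) for histidine, but you supplied that amino acid at both stages. Your glucose should yield around 2 g/L of cells, requiring only 20–30 mg/L, so you have plenty.

Regress ln(OD) on time over the straight stretch, average the three slopes, and record the result with your strain and recipe. You would need Y-11430 (CBS7435) only for a wild-type figure, given the 70-plus other mutations in the GS115 lineage. For scheduling your own stock, go ahead.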